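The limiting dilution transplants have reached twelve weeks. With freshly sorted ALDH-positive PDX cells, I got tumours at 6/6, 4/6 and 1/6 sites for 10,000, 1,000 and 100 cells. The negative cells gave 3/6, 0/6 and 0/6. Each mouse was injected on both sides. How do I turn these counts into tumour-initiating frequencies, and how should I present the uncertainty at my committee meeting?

Use extreme limiting dilution analysis (ELDA), through the WEHI web tool or the elda function in R's statmod package. It fits a single-hit Poisson model and handles groups where all or none of the sites took. Enter six rows giving dose, sites injected, tumours and group, and select the tests for group differences and model fit.

By my approximate calculation, you should get:

- ALDH-positive cells have a frequency of about 1 in 840, with a 95% interval of roughly 1 in 340 to 1 in 2,100.
- ALDH-negative cells have a frequency of about 1 in 17,000, with an interval of roughly 1 in 5,400 to 1 in 52,000.

That is about twentyfold enrichment. Use ELDA's exact estimates and its likelihood ratio p value on your slide.

For the committee, show the raw counts beside a plot of both frequencies and their intervals on a log axis. Say that the enrichment is clear but its size is imprecise, plausibly from about fivefold to eightyfold. The negative estimate rests on three tumours at one dose, and the fit test has little power with so few sites.

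The main caveat is that ELDA treats sites as independent, whereas two sites in one mouse share a host, so the intervals may be too narrow. Report mouse numbers as well as sites, and show which tumours shared an animal. If both sides received the same population and dose, run a sensitivity analysis by mouse, doubling the dose and scoring a take on either side as positive. If each mouse had positive cells on one side and negative on the other, show the paired outcomes, since that design helps control for host differences.

State your threshold for calling a tumour and the twelve-week cutoff, and describe these as frequencies under your transplant conditions. If your animal protocol allows, watch tumour-free mice for a few more weeks, because low doses can take late.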